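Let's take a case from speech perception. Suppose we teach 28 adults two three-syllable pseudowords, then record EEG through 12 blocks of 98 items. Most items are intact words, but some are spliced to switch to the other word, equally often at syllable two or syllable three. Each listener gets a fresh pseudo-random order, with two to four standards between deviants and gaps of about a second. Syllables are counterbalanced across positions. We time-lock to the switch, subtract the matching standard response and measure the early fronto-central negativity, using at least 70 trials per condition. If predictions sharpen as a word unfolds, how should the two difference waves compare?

We can treat the early negativity as a response to violated expectation, which should grow with the precision of the prediction. At syllable two, our listener has heard one syllable supporting a particular word. At syllable three, the listener has heard two, so on our hypothesis a switch contradicts a firmer prediction.

We might wonder whether one deviant type happens to follow longer runs of standards, since that also affects mismatch amplitude. For this to mislead us, the imbalance would have to favour the same condition across listeners. Here both types obey the same two-to-four rule, and each listener receives a new order. With at least 70 trials per condition, the mean run lengths should differ by roughly a tenth or two of an item within a listener, and by only a few hundredths across 28. That is negligible. Counterbalancing and subtracting the matching standard take care of syllable identity and the ordinary response at each position.

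We therefore expect both difference waves to show an early fronto-central negativity, with the larger one for switches at syllable three.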